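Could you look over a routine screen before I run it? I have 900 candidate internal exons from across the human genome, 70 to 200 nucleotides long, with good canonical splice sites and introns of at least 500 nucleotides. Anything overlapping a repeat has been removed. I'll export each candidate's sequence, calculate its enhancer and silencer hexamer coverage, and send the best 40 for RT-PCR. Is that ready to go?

The usual worry is that antisense Alu copies will pass for exons, but your repeat filter has dealt with that.

What concerns me is the export, which lifts each item out of its setting before judging it. Wherever settings differ, an ordinary item from a favourable one can beat an exceptional item from an unfavourable one.

Your candidates come from regions with different motif content. A pseudo-exon in a stretch that is rich in enhancers and poor in silencers throughout will rise up your list. A real exon that looks good only beside its introns will sink, and may never get a primer pair.

Real exons tend to carry more enhancers and fewer silencers than their flanks, whereas most pseudo-exons blend in. Scoring that difference separates them better, especially for silencers, so change the export first.

Include 100 intronic nucleotides on each side, leaving out the 20 just before the exon and the 6 just after, where splice signals bias composition. Trim three nucleotides from both exon ends. Scan each segment separately on the sense strand, counting a covered position only once. For each motif list, calculate (De − Di) / max(De, Di), where De is the covered fraction of the exon and Di that of the pooled flanks, assigning zero if both are zero. Choose your 40 from those with positive enhancer scores and negative silencer scores.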